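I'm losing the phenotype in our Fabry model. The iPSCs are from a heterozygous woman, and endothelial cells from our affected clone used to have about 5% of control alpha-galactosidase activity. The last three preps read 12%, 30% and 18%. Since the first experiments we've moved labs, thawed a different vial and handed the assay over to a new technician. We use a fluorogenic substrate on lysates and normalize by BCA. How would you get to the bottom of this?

My best bet is erosion of X inactivation. Your clone is affected because its normal GLA allele sits on the inactive X, and female iPSCs often lose XIST and partly reactivate that chromosome in culture. Differentiation doesn't reverse this, so a different vial or extra passages could give you rising, variable activity. Next most likely is an assay change, followed by a vial containing control cells or cells with the other X active.

Start by having the technician run old and recent lysates or pellets on one plate, with controls, ideally alongside an experienced colleague. If the old material still reads 5%, the cells have changed. Compare raw activities too, because a weaker control inflates your percentages.

If the old material also reads high, check that the reaction is near pH 4.5 and includes about 100 mM N-acetylgalactosamine to block alpha-galactosidase B, an easy omission at handover. Use fresh substrate, subtract substrate-only blanks, and run a lysate dilution series, since a saturated control makes the mutant look better. Make the BCA standards in lysis buffer.

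Meanwhile, measure the mutant and normal alleles in cDNA and genomic DNA from those three preps, by ddPCR or amplicon sequencing. Normal transcript that tracks with activity confirms a cellular cause, although nonsense-mediated decay can exaggerate its share. Loss of XIST clouds by RNA FISH in the iPSCs supports erosion, whereas intact clouds with both alleles expressed suggest a mixed clone. Genomic DNA departing from 50:50 suggests contamination or a copy number change, and STR profiling will catch an unrelated line.

If it's erosion, thaw your earliest vial, confirm XIST and mutant-only expression, and rebank. Limit use to about five passages and check allele expression in every prep. A mixture can be rescued by subcloning. If no good vials remain, or the model must last years, knock out the normal allele or use a male Fabry line with a corrected control.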